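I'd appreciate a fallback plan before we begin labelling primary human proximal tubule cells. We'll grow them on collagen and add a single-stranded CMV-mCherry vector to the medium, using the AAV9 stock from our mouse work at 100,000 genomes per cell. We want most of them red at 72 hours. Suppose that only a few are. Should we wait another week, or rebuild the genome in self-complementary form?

Both of your options assume that a delivery tool proven in an animal is doing its job in a dish. Performance often fails to carry over like that, and at a single early time point, poor delivery is hard to tell from slow expression. Remedies aimed at speed can then use up weeks while leaving the main limit in place.

The borrowed tool is your AAV9, which can label just a few percent of stem-cell-derived human renal epithelial cells at this dose and time, and may do no better in your primary cells. You could easily take that for a sluggish genome and redesign a cassette that had nothing wrong with it.

Try AAV6 before either option. It can label nearly all of a renal epithelial monolayer in the same three days, where AAV2 manages roughly a tenth. Different receptor use is a plausible reason, but it is unproven and the data are sparse. Package your unchanged cassette in AAV6 and AAV2, count a spare well, and test them beside AAV9 at 100,000 genomes per cell. Measure red cells by flow cytometry at 72 hours against an untreated well. Revisit timing or genome design only if the best capsid also falls short.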